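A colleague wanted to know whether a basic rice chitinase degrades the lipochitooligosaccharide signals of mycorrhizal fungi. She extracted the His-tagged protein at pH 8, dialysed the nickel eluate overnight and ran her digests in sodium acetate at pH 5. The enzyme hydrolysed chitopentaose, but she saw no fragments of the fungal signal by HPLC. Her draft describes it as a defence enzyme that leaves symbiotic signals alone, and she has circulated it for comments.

She should make a new batch at pH 7.5, mix the eluate at once with glycerol, neutralise it, and assay it fresh at pH 7. Her workflow can make a chitinase seem inert towards Nod factors even while it hydrolyses oligomers, and her fungal substrates are close chemical relatives of Nod factors. The chitopentaose result therefore cannot secure her conclusion.

In practice, the 600 mM imidazole eluate receives its own volume of glycerol, followed by 500 mM sodium acetate, pH 4.0, until it reaches pH 7.0. The overnight dialysis can go, provided that bringing the enzyme to 0.25 µg/mL dilutes it strongly. A reasonable starting digest uses 60 µM substrate in 25 mM potassium phosphate, pH 7.0, held at 37 °C for 12 hours. Any new peak should be absent from an empty-vector control and verified by mass spectrometry.

This advice extrapolates from one enzyme acting on rhizobial signals, and the contribution of each change is unresolved. Should the substrate survive again, she ought to split a fresh batch between pH 5, 6 and 7 before keeping her claim.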